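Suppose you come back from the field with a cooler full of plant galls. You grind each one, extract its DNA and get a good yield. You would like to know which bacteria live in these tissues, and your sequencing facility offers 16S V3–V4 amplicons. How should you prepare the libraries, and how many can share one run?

Most of that DNA belongs to the plant. The usual 341F/785R pair amplifies both its organelles, and chloroplast alone can take four-fifths or more of your reads. Deleting them afterwards buys back nothing.

First, align the primers to your host's chloroplast and mitochondrial small-subunit genes. Make the reverse primer end on a base that bacteria share and chloroplast lacks. That one mismatch hinders extension and can almost abolish chloroplast reads, with no blocker.

Now for the decision that matters most. Q5, KAPA HiFi, Phusion, Pfu and Vent all proofread. Expect them to clip off your carefully chosen base and copy chloroplast again. So use non-proofreading Taq from day one, or buy the primer with a phosphorothioate bond joining its last two bases. One such bond stops editing by Q5, KAPA HiFi and Phusion. The editing evidence comes from other primers, and labs do not all agree. An unprotected primer can work for unexplained reasons, but don't bet your run on it.

Second, check database coverage, permitting no mismatches in the last five bases. You may lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those matter, or your host offers no mismatch, take another approach.

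Third, run a single PCR with adapter-bearing primers. Start with 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel-purify. Those are NEBNext conditions, so adjust for your enzyme, including cooler denaturation for Taq.

Fourth, sequence a few representative extracts with both standard and modified primers. Count bacteria, chloroplast and mitochondria separately, verifying organelles against host references. If chloroplast persists, revisit the mismatch, protection and polymerase.

Only when it has almost vanished should you provisionally expect 30–90% bacterial reads from grapevine galls. Other tissues may give less. The rest will be mostly mitochondrial, so consider a mitochondrial blocker if depth suffers.

Finally, calculate samples per run as N = R × f / (D × s), using usable pairs R, lowest pilot bacterial fraction f, desired depth D and pooling margin s. Ten million pairs, 0.3, 30,000 and 1.5 give about 66 samples.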